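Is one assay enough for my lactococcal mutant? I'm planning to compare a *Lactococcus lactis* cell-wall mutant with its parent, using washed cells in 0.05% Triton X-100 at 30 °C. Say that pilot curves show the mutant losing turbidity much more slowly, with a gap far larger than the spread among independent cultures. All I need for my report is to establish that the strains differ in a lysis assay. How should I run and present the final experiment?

**Best answer:** Keep your Triton assay at 30 °C and use it for the final experiment.

The choice of conditions becomes a problem when related strains look the same. Detergent can conceal a difference between lactococci that shows up in plain buffer at 37 °C, so overlapping Triton curves would be poor grounds for calling two strains alike. Your curves already separate clearly, and showing a difference is your whole aim. The standard assay is enough for that.

1. Start at least three independent cultures of each strain in M17 with 0.5% glucose. Harvest each at an OD600 of 0.6, so that you compare cells at the same stage of growth.
2. Centrifuge at 5,000 × g for 15 minutes at 4 °C.
3. Wash the pellets once in 50 mM potassium phosphate, pH 7.0.
4. Resuspend to an OD600 of 0.7 in that buffer containing 0.05% Triton X-100. Load the microplate, including cell-free wells of the same solution as blanks.
5. Take the starting reading promptly, then read every 15 minutes at 30 °C for the same duration as your pilot.
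6. Subtract the blank from each reading. Calculate percentage lysis as 100 × (1 − ODt/OD0), where ODt is the value at time t and OD0 is that well's starting value.
7. Average any duplicate wells to get one curve per culture. Compare the gap between strains with the variation between those cultures, since the cultures are your replicates.

For the figure, plot each strain's mean against time and show the individual cultures or their spread. Put the buffer, detergent concentration and temperature in the legend. With the separation you describe, report that the mutant lyses more slowly than its parent in 0.05% Triton X-100 at 30 °C.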